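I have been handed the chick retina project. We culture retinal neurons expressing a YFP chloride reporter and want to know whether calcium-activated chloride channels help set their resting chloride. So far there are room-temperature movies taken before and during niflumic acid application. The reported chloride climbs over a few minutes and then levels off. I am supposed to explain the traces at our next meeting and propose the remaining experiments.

My first thought is that closing a channel should keep chloride out, so the drug must be acidifying the cells and quenching YFP. But that assumes the voltage stays put. If the drug depolarizes them, more chloride can enter through whatever remains open. Passive chloride tends toward [Cl]out × 10^(Vm/59), with Vm in millivolts, so just 10 mV raises that level by about half.

I will begin with a steady baseline in tetrodotoxin and matched vehicle, add the drug alone and wait for a plateau. That shift gets its own measurement, and any evoked response gets measured from the new level.

The decisive repeat comes next. I will replace most bath chloride with gluconate, leaving about 8 mM. If the climb disappears, influx is supported. If it survives, I will suspect pH or optical interference. The substitution can change pH too, so I want a pH indicator as a second check.

Equally important is current clamp with drug, agonist and both. This shows whether the drug depolarizes the cells. If the agonist reaches the same voltage either way, weaker excitation cannot explain a smaller chloride response.

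I also need resting and chloride reversal potentials from gramicidin patches, which preserve internal chloride. These young retinal cells could be chloride-loaded. If reversal stays above Vm even in the drug, passive entry cannot explain the climb.

Then I will give 20 mM potassium for one minute to see whether depolarization reproduces it, remembering that potassium also reduces KCC2 extrusion.

Finally, I will score baseline, peak and recovery separately across several blockers, since none is specific.

The evidence behind this explanation is thin, and effect sizes may differ in retina. Before claiming that depolarization causes the rise, I should hold voltage constant during drug application and see whether the rise goes away.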